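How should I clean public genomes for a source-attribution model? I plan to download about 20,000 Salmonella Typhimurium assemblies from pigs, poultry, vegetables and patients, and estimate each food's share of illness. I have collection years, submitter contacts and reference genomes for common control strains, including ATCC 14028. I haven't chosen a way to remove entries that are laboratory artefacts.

**Best answer:** Be careful at the step where you decide an entry's history from its sequence. Having the control genomes to hand makes it tempting to delete whatever resembles them, on the assumption that anything wild would have drifted away. But when a widely shared organism also lives outside laboratories, the two populations need not differ. Possibly each escape is too short-lived for mutations to accumulate.

In your download, the 14028 cluster is likely to mix bench accidents with real isolates from animals, vegetables and people. A distance filter would throw out both, undercounting illness and perhaps hiding a food source.

Even an identical core genome proves neither contamination nor laboratory exposure for this lineage, so use the match only to select entries for review. First search their whole assemblies, excluding stray DNA and sequencing controls. Set aside those with engineered transposons or markers as laboratory-derived. Count newly acquired natural plasmids or prophages in favour of a field origin, but expect them in only about a tenth of field genomes, so don't require them.

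Next, write to the submitters to verify source and date, and ask which control they were actually using. Recovery by independent laboratories that don't use 14028 supports real circulation. Exclude an entry as contamination only on evidence beyond the match, and keep the remainder in the dataset, labelled as unresolved.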